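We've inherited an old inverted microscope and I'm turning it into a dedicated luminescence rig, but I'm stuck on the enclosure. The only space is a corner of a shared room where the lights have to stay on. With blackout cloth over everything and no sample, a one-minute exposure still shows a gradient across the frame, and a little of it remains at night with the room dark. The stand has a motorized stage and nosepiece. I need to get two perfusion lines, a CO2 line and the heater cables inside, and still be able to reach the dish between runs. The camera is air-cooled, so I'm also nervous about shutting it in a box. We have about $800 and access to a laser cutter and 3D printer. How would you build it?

I'd build a rigid box around the stand and leave the camera body outside, but track down that nighttime gradient first. Room light explains most of your background, while the remainder is probably infrared light from position sensors in the stage or nosepiece. With the room dark, compare one-minute exposures with the stand on, the stand and controllers unplugged, and the camera sealed with a metal cap. If unplugging fixes it, leave the motors unpowered during recording or shield the sensors. Failing that, add an infrared-blocking filter cutting off around 700 to 750 nm. A gradient that survives capping comes from the camera, so cool it fully and subtract matched dark frames.

Make the frame from 20 mm aluminum extrusion on a solid base, with laser-cut plywood panels painted matte black inside. Overlap the joints and seal them with aluminum tape. Some black acrylics and printed plastics pass infrared, so cover those with foil. For dish access, fit a large front door with an overlapping lip, black foam gasket and two draw latches.

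Pass the camera coupling through a printed collar with a double blackout-fabric sleeve, which seals without transmitting vibration and leaves the vents in room air. If the port position forces the camera inside, duct its intake and exhaust separately through baffles.

Bring the tubing and cables through a removable printed channel with two or three right-angle bends, painted black inside. Clear tubing pipes light, so sleeve it in black for about 30 cm on either side. Keep power supplies and controllers outside, tape over remaining LEDs, and put a drip tray under the perfusion connections, since you won't see leaks.

Allow roughly $200 for the frame, $150 for panels and paint, and $150 for hardware and seals, leaving $300 for a filter. You're finished when five-minute exposures look the same with the room lights on and off. If they differ, run a flashlight along the seams while imaging.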